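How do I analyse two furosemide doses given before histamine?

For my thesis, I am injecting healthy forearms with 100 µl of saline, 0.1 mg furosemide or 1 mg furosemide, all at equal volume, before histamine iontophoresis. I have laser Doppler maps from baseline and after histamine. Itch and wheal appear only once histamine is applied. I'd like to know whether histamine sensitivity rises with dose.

The usual first move is to regress final flare area on dose. However, furosemide's own flare also grows with dose, even without itch or wheal. Expect approximately 3 cm² from saline, with 1 mg contributing a further 3–4 cm². Published findings conflict, so verify this in your volunteers.

Repeat all three injections without histamine, keeping scan times unchanged. For every subject and dose, take the excess over saline with histamine and subtract the excess without it. If little remains, you have not shown increased sensitivity. Even a remainder needs caution, as overlapping flares are not necessarily additive.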